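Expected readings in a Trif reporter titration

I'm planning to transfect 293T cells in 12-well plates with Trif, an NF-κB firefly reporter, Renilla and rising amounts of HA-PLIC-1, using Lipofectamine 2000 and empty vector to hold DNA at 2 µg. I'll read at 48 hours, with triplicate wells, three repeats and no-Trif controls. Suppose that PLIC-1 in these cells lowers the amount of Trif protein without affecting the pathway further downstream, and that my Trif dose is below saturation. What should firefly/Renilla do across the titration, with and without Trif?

Overexpressed Trif signals without a receptor ligand, recruiting TRAF6 and RIP1 to activate IKK and release NF-κB, which drives firefly expression. Renilla is expressed constitutively and corrects for differences in transfection and cell recovery, while empty vector keeps the DNA load equal. Below saturation, reporter output follows the amount of Trif protein, so losing Trif means losing signal.

With Trif, firefly/Renilla should be highest at zero PLIC-1, well above the no-Trif baseline, and should fall progressively as PLIC-1 rises. The fall should come from firefly, with Renilla staying roughly steady. It need not be linear and may level off above baseline if some Trif remains.

Without Trif, the ratio should stay low and essentially flat across the titration, because resting 293T cells have little Trif-dependent signalling and PLIC-1 leaves the downstream pathway alone. Fold induction, calculated against the matching no-Trif wells at each PLIC-1 dose, should therefore decline towards one.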